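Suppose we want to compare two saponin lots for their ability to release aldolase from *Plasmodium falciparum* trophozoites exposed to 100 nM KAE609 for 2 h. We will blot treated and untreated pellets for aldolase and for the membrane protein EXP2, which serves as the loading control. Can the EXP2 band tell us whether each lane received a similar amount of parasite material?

A pellet band is the sum of membrane-bound protein, organellar protein and unreleased cytosolic protein. At 100 nM KAE609, the last term can remain even after aldolase vanishes. Locating an unknown protein therefore calls for comparing 0, 100 nM and 1 µM for 2 h and judging from 1 µM.

EXP2, however, is already known to sit in membrane, and here it only reports loading. Its cytosolic term is effectively zero, so the sum does not depend on how much cytosol escapes. Keep 100 nM and normalize aldolase to EXP2 as usual.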